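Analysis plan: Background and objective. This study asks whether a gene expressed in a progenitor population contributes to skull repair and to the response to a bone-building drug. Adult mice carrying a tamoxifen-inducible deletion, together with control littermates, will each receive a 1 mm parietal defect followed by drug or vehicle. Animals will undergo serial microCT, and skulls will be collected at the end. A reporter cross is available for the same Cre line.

Rationale. Repair bone arises at three sites, and a progenitor driver may miss the largest. The dural surface contributes approximately 60%, yet SMA-CreERT2, for instance, labels few cells there. Overall fractional loss equals the sum of each site's share multiplied by its fractional loss. Halving the other two sites therefore lowers new bone by about 20%, and old bone within the scan dilutes this again. Pooled microCT will consequently not be the primary outcome.

Mapping. Injured reporter mice will receive exactly the tamoxifen schedule used for deletion. Labeling will be scored at the outer surface, leading edge and dural surface.

Outcomes. New bone area in each well-labeled compartment will be designated primary before unblinding. Any poorly labeled compartment will serve as an internal comparison. Total new bone and serial microCT will be secondary.

Specimens. Skulls will be harvested at five weeks, when defects should still be largely open. They will be decalcified with both surfaces preserved, sectioned sagittally through the defect center and stained with hematoxylin and eosin. The field will include 0.5 mm of flanking bone, extended for all animals if pilot sections show growth farther out.

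Measurement. A blinded reader will identify new bone by cement line, staining and collagen alignment, since density thresholds separate it poorly from old bone. Areas above the old outer cortex, beyond the cut edge and beneath the old inner cortex will be traced separately and averaged per mouse.

Statistics. Each compartment will be modeled with genotype, treatment and their interaction. The interaction will test whether deletion alters the drug response.

Interpretation. Losses should match the reporter map. No conclusion about gene requirement will be drawn from an untargeted compartment. Because the expected shares rest on limited evidence, we will verify them in our controls. If mapping shows recombination throughout, microCT may suffice, and the plan will be amended before unblinding.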